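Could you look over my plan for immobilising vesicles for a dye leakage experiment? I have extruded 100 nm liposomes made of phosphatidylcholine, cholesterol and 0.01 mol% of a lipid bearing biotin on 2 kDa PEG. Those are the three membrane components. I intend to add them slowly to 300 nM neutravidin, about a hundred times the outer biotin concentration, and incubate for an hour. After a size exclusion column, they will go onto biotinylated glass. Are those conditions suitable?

A hurried verdict would see sparse biotin on PEG, assume it was buried, and have you waste protein. Burial occurs when a crowded layer of equally long PEG surrounds the tether, slowing binding enough to leave most particles unloaded. Your only PEG is the trace of biotin lipid itself, so there are no surrounding chains to hide it.

Go ahead with 300 nM neutravidin for an hour, stirring as you add the vesicles. Remove the free protein on your column, apply the vesicles to the glass, and rinse before imaging.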